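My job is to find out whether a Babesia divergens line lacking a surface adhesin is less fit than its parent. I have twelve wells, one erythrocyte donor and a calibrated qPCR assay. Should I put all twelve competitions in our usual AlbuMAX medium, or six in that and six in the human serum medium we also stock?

The first option spends everything on one growth condition. If a defect hardly shows under that condition, extra wells just measure the wrong impression more precisely.

I know that in Plasmodium falciparum, AlbuMAX can all but conceal a cost of losing the ligand EBA-140 that is severe in serum. With the mechanism unknown, I can't assume Babesia does likewise, or in the same direction. Still, I too have an invasion protein and a choice of supplement, and could wrongly write the protein off.

I'll take six and six, since the cost may hinge on the supplement. Both media will come from one base, with supplement lots held fixed. I'll grow each line separately in each for at least two cycles, mix 1:1, and run the arms side by side. Then I'll estimate both costs and test for a time-by-medium interaction.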